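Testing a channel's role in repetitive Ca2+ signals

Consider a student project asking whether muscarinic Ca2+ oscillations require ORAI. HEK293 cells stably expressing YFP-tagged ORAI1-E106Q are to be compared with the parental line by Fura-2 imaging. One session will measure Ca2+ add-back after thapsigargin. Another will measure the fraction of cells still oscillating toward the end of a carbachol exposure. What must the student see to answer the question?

The student must first see how oscillations behave when no Ca2+ enters. The add-back cannot supply this information, because E106Q erases that signal in HEK293 cells while leaving some spiking intact. Taken at face value, the two sessions would suggest that ORAI is dispensable. Yet cells lacking ORAI1, ORAI2 and ORAI3 cannot keep their oscillations going. Nor is the mutant's effect the same everywhere, for in HSG salivary cells it largely halts carbachol oscillations.

The second session therefore needs four groups: parental and YFP-positive cells, each with and without 5 µM Gd3+. All are followed for 15 minutes in 10 µM carbachol and 2 mM Ca2+. Millimolar Gd3+ is unsuitable, as it traps Ca2+ in the cell and preserves spiking. A valid run has an initial spike in each group, oscillations in most untreated parental cells and rundown in treated ones.

When Gd3+ lowers the fraction of mutant cells spiking late, the student should conclude that the block was partial. When the mutant alone matches treated parental cells and Gd3+ changes nothing, the student should accept the block as functionally complete for those conditions.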